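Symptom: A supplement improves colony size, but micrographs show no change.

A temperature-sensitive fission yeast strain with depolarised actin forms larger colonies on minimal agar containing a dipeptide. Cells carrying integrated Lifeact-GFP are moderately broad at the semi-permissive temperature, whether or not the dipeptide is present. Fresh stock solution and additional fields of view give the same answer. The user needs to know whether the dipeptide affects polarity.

Possible cause: Lifeact may have partly repaired cell shape before treatment, shrinking the difference you can detect. Persistently dispersed patches do not exclude this. Support comes from a single mutant, so confirm it in yours.

Main check: Grow wild type and mutant with and without the reporter, and split each culture between plain and supplemented medium. Confirm the growth benefit under these conditions. Stain with calcofluor and measure width at the septum. A more normal untreated mutant in the tagged strain indicates suppression. Within each replicate, subtract treated from untreated width, then subtract the tagged result from the untagged result. Report this difference with a confidence interval.

Remedy: If the reporter changes baseline or response, switch to untagged cells and phalloidin.

If untagged cells also fail to respond: The reporter is not the explanation, but breakdown could be. Delete a peptidase that cleaves the supplement and test growth over twofold dilutions. A higher requirement suggests nutrition, stronger rescue suggests the intact dipeptide acts, and no shift is inconclusive. Reimage at an effective dose, including untreated double mutants.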